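Dear student,

It is easy to misread a small change in a GFP-normalised protein signal as a weak effect. Supplying cells with a scarce threonine transfer RNA can boost the GFP control as well as the target, possibly by reading other threonine codons, and division hides the gain.

Something similar happens when cells rapidly degrade an abundant protein. They display more of its fragment, but the total of the surface carrier can also rise, probably because fragments were in short supply. Fragment per carrier then understates the change. Each treatment has stretched its own yardstick.

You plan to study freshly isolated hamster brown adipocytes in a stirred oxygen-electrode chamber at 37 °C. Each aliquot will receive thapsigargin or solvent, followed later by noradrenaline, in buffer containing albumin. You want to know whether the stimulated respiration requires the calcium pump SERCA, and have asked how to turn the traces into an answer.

Your yardstick, corresponding to GFP or the carrier, is the resting slope, and the drug can reach that too. In cultured mouse brown adipocytes lacking UCP1, thapsigargin can speed resting respiration without changing the stimulated maximum. Should hamster cells share this behaviour, subtracting the slope just before noradrenaline would suggest inhibition where there is none. Subtracting a drug-only chamber would do the same.

You have an advantage over those other experimenters, because you can read your reference in the same sample before treating it. Take a steady slope before any addition, another once the drug's effect has settled, and a third at the noradrenaline peak. Comparing the first two will settle my suspicion. Then compare third minus first between drug and solvent, and propose SERCA dependence only if that quantity falls in otherwise healthy cells.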